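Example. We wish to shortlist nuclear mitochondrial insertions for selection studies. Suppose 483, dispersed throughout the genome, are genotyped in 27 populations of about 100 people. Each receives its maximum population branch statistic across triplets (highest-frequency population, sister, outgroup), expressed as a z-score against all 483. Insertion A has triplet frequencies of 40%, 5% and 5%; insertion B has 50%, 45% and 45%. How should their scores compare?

I'll start with what the statistic rewards, which is frequency change specific to one branch. Each pairwise FST becomes a distance, T = −ln(1 − FST), and PBS is half of the two focal distances added together minus the sister–outgroup distance.

For A, 40% against 5% gives a Hudson FST of roughly 0.30, so both focal distances are about 0.35. The sister and outgroup are identical, leaving a PBS near 0.35. For B, 50% against 45% gives roughly 0.005, and essentially zero after correcting for sampling. Another estimator would change the numbers but preserve the large gap.

Could sampling, together with taking a maximum, close that gap? With about 200 chromosomes per population, I get standard errors of roughly 1.5 to 3.5 percentage points. B's five-point difference is ordinary noise, while A's 35-point difference is far beyond it. Choosing the highest-frequency population inflates scores somewhat, but nowhere near enough to make these two alike.

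I also wonder whether one unusual or badly genotyped region could distort the reference distribution. The 483 insertions are dispersed, so such a region should contribute very few of them. An extreme value could inflate the standard deviation and shrink the z-scores, which might matter near a fixed cutoff. But A and B have the same mean subtracted and are divided by the same standard deviation, so it cannot reverse their order. Nothing given suggests that A itself is miscalled.

I therefore expect A to score much higher, probably in the upper tail, and B to lie near or below the mean despite being more common. The exact z-scores depend on the other insertions. A is the one I would shortlist, as a candidate whose differentiation still needs to be distinguished from drift.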